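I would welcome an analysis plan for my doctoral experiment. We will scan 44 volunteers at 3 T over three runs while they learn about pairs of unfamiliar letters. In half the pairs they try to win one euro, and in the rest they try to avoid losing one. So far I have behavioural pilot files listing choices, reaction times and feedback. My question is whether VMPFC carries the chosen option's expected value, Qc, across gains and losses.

In learning data, Qc and confidence rise together, and VMPFC activity correlates with both. A model containing only value can therefore borrow its effect from confidence. Performance cannot stand in for it, since people feel about five percentage points surer when pursuing gains than when avoiding losses, even at equal accuracy.

Above all, add a rating to every trial. Present the letters for 1.5–3.5 seconds, wait a jittered interval, then show which button selects which. Between choice and feedback, have volunteers estimate their probability of having chosen the better letter (50–100%), using a cursor whose random starting point you save. To encourage honest answers, select trials at random and draw r from 50–100%. Ratings of r or above earn a bonus if the choice was correct, while lower ratings earn it with probability r.

Give value a fair chance by estimating it well. Pit plain Q-learning against variants with context-relative outcomes and distinct learning rates for confirmatory and disconfirmatory feedback, and verify that the best one recreates the learning curves.

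Your GLMs need events for the cue, the response (modulated by side), the rating (by cursor displacement) and feedback (by prediction error). Begin with Qc, unchosen value Qu and any context value on the cue, to recover the standard effect.

Then run the test that matters. Put Qc and confidence on a single cue regressor spanning gains and losses, with serial orthogonalisation off. Z-score each within participant and run so their sizes can be compared. Doing so within conditions would discard the gain–loss difference. Using an independent VMPFC mask, run one-sample tests on both coefficients and a paired t-test between them. Only a surviving Qc supports value coding beyond confidence.

Afterwards, check how strongly the predictors correlate, since overlap widens both errors. Refit with condition-specific cues, and see whether activity follows |Qc − Qu| and the preceding rating.

Interpret a null cautiously, because the question is unsettled. The signals may coexist, ratings may reflect internal value better than fitted Qc, and results may differ in tasks without ratings.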